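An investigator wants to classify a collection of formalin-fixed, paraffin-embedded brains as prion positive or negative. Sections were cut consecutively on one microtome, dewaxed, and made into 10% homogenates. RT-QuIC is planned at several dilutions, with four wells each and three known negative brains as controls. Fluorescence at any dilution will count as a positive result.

**1. Which error does this plan invite?**

It invites false positives. Dewaxed brain amplifies at 10⁻² and 10⁻³ tissue, but in some laboratories negatives also react there, often in single wells. Three controls could easily miss this. Signal limited to those dilutions needs confirmation by another method.

**2. Would repeating a doubtful reaction settle it?**

Repetition helps only partly. After one rising well, run four more and consider all eight. Chance reactions may disappear, but prions left by a shared blade can persist. Recut suspect samples, controls included, using one new blade to deface and another to sample. Every block should be cut that way.

**3. Once cutting is clean, how are calls made?**

Compare positives, some weak, with dozens of matched negatives across 10⁻² to 10⁻⁸. Adopt the best-separating dilution, starting from 10⁻⁴ (the homogenate diluted 1:1,000). Require two or more rising wells and an average maximum fluorescence above the negative mean plus five standard deviations. Then test that rule on independent known brains.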